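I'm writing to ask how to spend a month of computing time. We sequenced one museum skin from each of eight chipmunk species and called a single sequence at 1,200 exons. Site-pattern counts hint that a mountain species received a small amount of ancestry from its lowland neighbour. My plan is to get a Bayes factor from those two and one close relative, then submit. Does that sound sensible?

Spend the month finding out whether the answer survives changes of species and model. A large Bayes factor from one trio can be fragile when the contribution is small and each species has one sequence.

In week one, start bpp on all eight chipmunks, fixing the tree and analyzing random halves of the exons separately. Look for substantial gene flow elsewhere, remembering ancestral branches and sister pairs.

In week two, add alternative trios and roughly five-species groups that contain those other participants.

In week three, complete the five-species and eight-species fits, each with the other events switched on and off.

Finally, compare the introgression probability φ, its interval and the Bayes factor across everything. For each direction, with a uniform prior, that factor is approximately 0.01 divided by the fraction of samples below φ=0.01. Recheck using 0.001.

Submit a positive claim only if it stays above 100, including for all eight. If verdicts differ, describe the question as open. Phased data from more mountain animals might help, though that is untested.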